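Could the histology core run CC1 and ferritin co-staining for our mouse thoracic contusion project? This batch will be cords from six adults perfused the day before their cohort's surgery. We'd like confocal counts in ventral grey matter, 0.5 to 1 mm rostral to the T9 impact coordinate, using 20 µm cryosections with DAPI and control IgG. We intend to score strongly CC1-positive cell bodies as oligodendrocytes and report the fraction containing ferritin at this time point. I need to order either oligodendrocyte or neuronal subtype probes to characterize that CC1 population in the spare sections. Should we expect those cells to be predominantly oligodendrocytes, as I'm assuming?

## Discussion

Strong CC1 staining of cell bodies in adult mouse spinal cord normally marks mature oligodendrocytes. For that reading to fail here, another population would have to stain brightly and be numerous enough to rival them in ventral grey matter.

Injury is the most plausible route. CC1 recognizes Quaking 7, which is not exclusive to oligodendrocytes, and stressed or reactive cells near a contusion could change their expression. Ferritin-rich macrophages containing debris could confuse the counts further. But these six animals are perfused the day before surgery. The T9 coordinate is only an anatomical landmark in this batch, with no impact or laminectomy to provoke those changes.

Could healthy neurons do it? The ventral horn has plenty, and the antibody was raised against APC, which neurons express. However, CC1 staining does not simply follow APC expression, and mature neurons normally have little Quaking. Motor neurons also have large bodies and pale nuclei that are easy to tell from small oligodendrocytes with DAPI. Satellite oligodendrocytes pressed against neurons might look like neuronal staining, but confocal optical sections should separate them. Some astrocytes can label, generally more weakly, so scoring only strong cell bodies should keep their contribution small.

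Ferritin gives me no reason to doubt the assignment either, since oligodendrocytes are major iron-storing cells in normal nervous tissue, and ferritin in other cell types does not enter a count defined by CC1.

I am confident that the strongly CC1-positive cells in these uninjured cords will be predominantly oligodendrocytes. I would proceed with the staining and scoring as described and order the oligodendrocyte subtype probes.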